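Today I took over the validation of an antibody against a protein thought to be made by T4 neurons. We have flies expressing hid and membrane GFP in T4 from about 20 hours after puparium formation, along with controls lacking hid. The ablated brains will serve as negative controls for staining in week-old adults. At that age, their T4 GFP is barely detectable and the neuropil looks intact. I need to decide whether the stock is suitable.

The usual check is to confirm loss in adults, which can overstate how much was gone during development. Hid can leave roughly half the membrane signal two days after onset, even when adults retain almost none. If I were testing effects on pupal dendrite growth, I would choose a driver by its loss during that growth. Here, though, I only need the cells absent in week-old adults, exactly when we checked. I will use this stock, stain ablated and control brains together, and compare the antibody signal in matching regions.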